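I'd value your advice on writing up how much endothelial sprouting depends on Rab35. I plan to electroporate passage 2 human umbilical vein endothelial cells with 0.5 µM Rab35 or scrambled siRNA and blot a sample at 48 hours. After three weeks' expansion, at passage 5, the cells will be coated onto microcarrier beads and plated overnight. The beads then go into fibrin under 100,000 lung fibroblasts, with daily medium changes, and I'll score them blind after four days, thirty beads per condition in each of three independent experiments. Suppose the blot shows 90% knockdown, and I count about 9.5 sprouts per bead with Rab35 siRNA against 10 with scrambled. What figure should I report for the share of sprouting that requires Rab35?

The arithmetic gives 5%, but will Rab35 still be depleted when the cells sprout? Your blot is from day two, and sprouting starts around day 22. In dividing endothelial cells, siRNA silencing usually fades within roughly a week, and three passages will dilute it many times over. Rab35 will almost certainly have recovered, so 9.5 versus 10 is what you could see even if it were essential. I'd expand first, electroporate a day or two before coating the beads, and blot parallel cells at embedding and scoring, or use stable shRNA. Don't report any figure from this design, because it cannot measure how much sprouting requires Rab35.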